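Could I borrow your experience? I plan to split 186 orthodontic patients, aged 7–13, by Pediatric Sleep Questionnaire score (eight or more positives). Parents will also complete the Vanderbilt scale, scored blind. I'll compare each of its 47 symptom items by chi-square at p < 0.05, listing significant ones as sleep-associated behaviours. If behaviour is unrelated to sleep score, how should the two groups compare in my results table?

I'll start with what chance alone supplies. Forty-seven tests at 0.05 give about 2.35 false positives on average. If the tests were independent, the chance of at least one would be about 91%. Vanderbilt items are correlated, which lowers that probability and makes hits cluster, but leaves the average unchanged.

Could sparse counts alter that? If roughly 10–20% screen positive, I have about 20–35 children in the smaller group. Rare behaviours such as fire-setting will have expected counts far below five, making chi-square unreliable or impossible. That might trim the yield, but there are too many common items for the problem to disappear.

I also wonder whether the scores can really be unrelated. Six of the usual 22 sleep questionnaire items concern inattention and hyperactivity, so a child could collect six of the eight required positives from behaviour alone. That lies outside your assumption, but in real data it could create associations even if breathing has no connection with behaviour.

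So, with no true relationship, I'd expect broadly similar groups but probably around two significant items, sometimes none and sometimes a convincing-looking cluster. Your rule would wrongly list these as sleep-associated. I'd compare a few prespecified Vanderbilt subscale scores with Holm correction, and treat individual items as exploratory, using exact tests with adjustment (Bonferroni gives about p < 0.001). I'd also repeat the analysis using the sleep score without its six behavioural items, treated continuously because the cutoff of eight would no longer apply.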